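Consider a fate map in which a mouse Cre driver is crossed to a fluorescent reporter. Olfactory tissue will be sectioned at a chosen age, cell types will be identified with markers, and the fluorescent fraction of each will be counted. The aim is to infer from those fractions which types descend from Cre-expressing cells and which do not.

Let f be the fraction with a history of Cre activity. Of these, a fraction r recombines the reporter. Of those, e express it at scoring, and of those, d are detected. Ignoring background:

Observed fraction = f × r × e × d.

A positive implies f > 0, but a zero could come from any factor. Changing drivers leaves the same reporter and readout, so two drivers can agree misleadingly.

False zeros do occur. At four weeks with P0-Cre, native CAG-CAT-EGFP misses olfactory receptor neurons that amplified ROSA26-lacZ staining reveals. Whether silencing (e) or faintness (d) is responsible is unsettled.

Each control follows from the product. Comparing native and amplified GFP on adjacent sections probes d, and is worth doing locally because labs' results vary. Early ubiquitous Cre tests e × d but not later r, so late or inducible drivers need stage-matched validation and a ROSA26 comparison.

A different reporter and readout can change all three factors, without guaranteeing complete labelling. Before excluding a cell type, therefore, add ROSA26-lacZ and score tyramide-amplified β-galactosidase with a cell marker, across many patches, against Cre-negative tissue.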